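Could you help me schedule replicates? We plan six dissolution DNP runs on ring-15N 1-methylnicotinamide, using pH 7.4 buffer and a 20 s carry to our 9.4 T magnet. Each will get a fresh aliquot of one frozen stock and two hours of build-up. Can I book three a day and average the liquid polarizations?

Most people would worry about the stock changing between days, but your frozen aliquots cover that.

What caught my eye was a ring nitrogen crossing weak fields in neutral water. A label that lasts well inside a magnet can relax very quickly outside it. Plain nicotinamide can lose virtually everything this way, and then needs ordinary water at pH 12–13, since D2O doesn't rescue it. Labs differ on this, so anyone using that compound should check. The suspected cause is protons hopping on and off the ring nitrogen.

Yours carries a methyl group, which leaves no lone pair to accept a proton, and this compound survives neutral transfer. Keep your buffer, book the two days, check each spectrum as you normally would, and report the mean and spread of all six.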